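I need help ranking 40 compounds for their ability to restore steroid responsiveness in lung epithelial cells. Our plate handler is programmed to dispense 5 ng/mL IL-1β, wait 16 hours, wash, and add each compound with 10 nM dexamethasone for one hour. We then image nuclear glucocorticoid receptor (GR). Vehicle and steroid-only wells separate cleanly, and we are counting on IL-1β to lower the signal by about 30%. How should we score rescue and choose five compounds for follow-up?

The usual approach is to score how much of the gap between cytokine-treated and steroid-only wells each compound closes, but your program may leave no gap. A reduction of about 30% requires IL-1β both overnight and during the challenge. After your wash, expect nearly the full steroid-only signal, so the ranking would say little about rescue.

1. List the contents of the medium in each phase, and add 5 ng/mL IL-1β to the compound and dexamethasone mixture. This change matters most.
2. Before screening, run four steroid-treated arms with identical washes: no cytokine, pretreatment only, co-treatment only and continuous cytokine. Add vehicle and cytokine-only controls.
3. Express each arm as 100 × its nuclear intensity / steroid-only nuclear intensity. Expect about 70 for continuous exposure and about 100 for the other three. Support for these values is limited to one cell line, so confirm them in yours.
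4. Across independent runs, calculate (continuous − pretreatment only) − (co-treatment only − steroid only). A negative value indicates more than additive inhibition.
5. Report nuclear and cytoplasmic signals separately, and measure total GR. Receptor loss may contribute, but do not rely on it to preserve the deficit after washing.
6. Confirm the inhibition by fractionation and immunoblotting, an IL-1β titration, and reversal with 1 µg/mL IL-1 receptor antagonist.
7. If you need to know how long resistance persists, vary the delay between washing and steroid, keeping a continuous arm for comparison.
8. Screen under continuous exposure. Calculate percent rescue as 100 × (compound well − continuous control) / (steroid only − continuous control), and choose the five best reproducible scores.
9. Test those compounds on several steroid-induced genes. FKBP51, TTP and IRF8 are likely to reveal resistance, whereas GILZ and DUSP1 may be spared at this steroid dose.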